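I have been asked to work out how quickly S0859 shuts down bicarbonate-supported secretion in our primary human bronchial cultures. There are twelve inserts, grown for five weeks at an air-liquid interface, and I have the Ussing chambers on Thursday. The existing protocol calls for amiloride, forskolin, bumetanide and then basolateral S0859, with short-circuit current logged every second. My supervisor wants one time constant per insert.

My first instinct is to fit an exponential from the moment of addition. But in these cultures S0859 causes a small, brief rise before the decline. The rise survives CFTR block and is inhibited by CaCCinh-A01, which points to calcium-activated chloride channels. Since the fall after bumetanide is modest, even a little opposing current could hide early inhibition, invent a lag and distort τ. The mechanism rests on limited pharmacology, so I need to measure the rise myself.

1. I will give matched inserts amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. For each culture condition, I will note the rise's height, its duration and where the current settles. If drug matches vehicle, I need no correction.

2. I will find the lowest apical CaCCinh-A01 concentration and preincubation time that remove the rise. It can inhibit CFTR too, so the forskolin response must stay intact. If either check fails, I will leave it out.

3. Test inserts will get amiloride, the blocker if it passed, forskolin and bumetanide. At a steady plateau I will add S0859, finishing with CFTRinh-172 to define zero CFTR current.

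4. I will fit I(t) = I∞ + A·exp(−t/τ), where I∞ is the final plateau and A is the decaying amplitude. The window opens after mixing if the rise is suppressed, and otherwise after its measured duration. I could instead subtract the baseline-corrected CFTR-blocked trace, but only if it returns to baseline. If it settles lower, I would be subtracting real inhibition. Subtraction is approximate anyway, because blocking CFTR changes the chloride driving force.

5. I will check that τ holds with a later window and across methods. If an unsuppressed rise covers most of the decline, I will report only plateau inhibition.

This procedure is not validated for kinetics, and τ includes drug access, so I will label it apparent.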